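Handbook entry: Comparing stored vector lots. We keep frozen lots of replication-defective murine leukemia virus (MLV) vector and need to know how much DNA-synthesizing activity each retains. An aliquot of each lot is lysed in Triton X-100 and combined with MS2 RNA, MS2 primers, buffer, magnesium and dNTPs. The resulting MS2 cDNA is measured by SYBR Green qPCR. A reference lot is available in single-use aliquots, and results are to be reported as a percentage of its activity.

Most people would run the ordinary dNTP mix and read each lot against dilutions of the reference, and that is the correct choice here.

Such a mix falls short when melittin-permeabilized MLV must copy its own genome inside the core. That reaction can remain weak even with the core stabilizer inositol hexakisphosphate (IP6), until it receives millimolar ribonucleotides, such as 6.7 mM ATP or CTP. In this procedure, however, detergent releases the reverse transcriptase and the template is added MS2 RNA. Neither supplement is needed.

1. Thaw all aliquots on ice and handle them alike, so that differences reflect the lots themselves.
2. Lyse the samples and reference for the same time in the same buffer, with RNase inhibitor. This releases the enzyme consistently and protects the template.
3. Prepare a tenfold dilution series of the reference and two dilutions of each sample. The series calibrates the assay, and the paired dilutions reveal inhibition.
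4. Add equal volumes to replicate wells of the usual master mix. Keep MS2 RNA in excess so that the enzyme limits the signal.
5. Include wells without lysate and wells without MS2 RNA to detect reagent background and contaminating DNA.
6. Incubate at 42 °C for 20 minutes, activate the hot-start polymerase and run the qPCR. A fixed synthesis time makes the wells comparable.
7. Inspect the melting curves, because SYBR Green also detects primer dimers.
8. Fit Cq = m × log₁₀(activity) + b to the standards, setting the undiluted reference to 100%. Calculate each sample's activity as 10^((Cq − b)/m) and multiply by its dilution factor.
9. Report the value if both dilutions lie within the standard range and agree after correction. Otherwise, adjust the dilutions and repeat.

A low value that passes these checks means that the lot contains less active enzyme.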